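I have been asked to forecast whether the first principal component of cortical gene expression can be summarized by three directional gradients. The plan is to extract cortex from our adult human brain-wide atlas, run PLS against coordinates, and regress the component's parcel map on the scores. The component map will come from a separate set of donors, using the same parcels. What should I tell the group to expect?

Circularity would be everyone's first complaint, but the target comes from different donors, so we aren't predicting measurements from themselves.

I am more bothered that we would train only where we intend to evaluate. That sounds efficient, but a subtle pattern may be the local trace of a much larger one, and cutting away its extremes leaves less to identify it by.

For us, the extremes are the noncortical structures, which probably help orient axes that pass through cortex. Oddly, even the leading component of cortical expression tends to be explained less well by gradients trained on cortex. My forecast is thus a lower R² than we could reach, and an overestimate of how much of that component is nondirectional. With just one atlas behind this, I won't name a figure.

I will recommend fitting the PLS brain-wide and extracting cortex only to project the scores. That means donor correction across all structures together, standardized (|x|, y, z) as the response, and a joint regression on the three parcel-averaged gradients. The target stays as it is, since the benefit isn't established for PCA. We will keep the cortex-only PLS for comparison and bootstrap the R² difference.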